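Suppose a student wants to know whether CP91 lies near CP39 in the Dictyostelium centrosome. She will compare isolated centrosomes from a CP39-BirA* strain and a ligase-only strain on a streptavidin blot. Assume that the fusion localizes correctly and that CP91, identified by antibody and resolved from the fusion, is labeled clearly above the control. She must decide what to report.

**Question 1. When would an experiment like this call for a second strain with the ligase on the partner?**

It would when an expected partner is faint or missing. A true neighbor can label weakly, as γ-tubulin does in isolated Dictyostelium centrosomes when CDK5RAP2 carries BirA*. With the ligase on γ-tubulin, CDK5RAP2 is labeled strongly, although γ-tubulin itself remains faint.

**Question 2. Does that concern apply to CP91?**

It does not, because CP91 is clearly labeled above the control by a bait that is in the right place. Poor acceptance of biotin, low abundance and loss to the soluble pool are possible reasons for a neighbor to go unseen. Each would take signal away, so none could have produced this band. One direction of labeling is enough to support proximity.

**Question 3. What should she report, and should she build anything else first?**

She can read the blot in the ordinary way. A CP91 fusion would cost her a strain to answer a question that is already answered. She should show the localization and the control lane, and report that CP91 lies near CP39.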